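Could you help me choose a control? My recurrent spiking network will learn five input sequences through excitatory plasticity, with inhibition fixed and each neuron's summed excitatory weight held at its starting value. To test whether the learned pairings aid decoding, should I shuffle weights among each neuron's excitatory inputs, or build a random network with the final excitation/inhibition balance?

Scrambling can break more than it targets, and a control that does so misleads. Removing lysines from a fluorescent protein, for instance, should only block its tagging for disposal, yet also makes it scarce, possibly through misfolding.

In networks, the concern arises when learning strengthens inhibition and fits it to each cell. Shuffling then probably destabilises activity, disguising a benefit of balance as one of wiring.

Your totals never change, however, and your shuffle preserves them cell by cell. A balance-matched random network would simply be your untrained network again. Use the shuffle, retrain the readout, and compare held-out accuracy with the initial and trained networks across seeds.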